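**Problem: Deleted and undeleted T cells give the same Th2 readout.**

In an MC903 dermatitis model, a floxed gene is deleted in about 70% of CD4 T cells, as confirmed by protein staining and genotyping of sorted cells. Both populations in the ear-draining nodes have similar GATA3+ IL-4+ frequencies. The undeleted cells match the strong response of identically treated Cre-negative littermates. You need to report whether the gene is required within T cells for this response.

Most people would first run a paired comparison of the two populations in each mouse, and here that is the right choice.

That comparison misleads when a deleted majority supplies too little IL-4 for the remaining cells to differentiate. Both populations then fail together, which can conceal an intrinsic requirement. The warning sign is that undeleted cells respond worse than cells in separate control animals, and the remedy is a mixed marrow chimera with enough wild-type cells to restore the response.

Your undeleted cells respond as strongly as those of the littermates. The inducing signal is therefore adequate, and they are valid internal controls. Chimeras are unnecessary.

Gate live single CD4+ T cells, divide them by the targeted protein, and run the paired test on GATA3+ IL-4+ frequency. Also compare the GATA3-high to GATA3-low ratio and IL-4 within each gate. Give the paired differences with confidence intervals. If those intervals exclude a meaningful defect, report that the gene has no detectable cell-intrinsic role in Th2 differentiation in this model.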